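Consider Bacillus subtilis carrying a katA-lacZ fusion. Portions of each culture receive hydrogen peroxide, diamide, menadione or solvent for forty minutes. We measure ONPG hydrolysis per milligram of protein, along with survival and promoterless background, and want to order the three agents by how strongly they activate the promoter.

Roughly, activity equals transcript level times active enzyme per transcript. Dividing treated by control gives E = M × R, where E is enzyme fold, M is mRNA fold and R is relative yield.

Thus E tracks M only if R is near one. Each oxidant can lower R differently, and older LacZ also compresses induction. Survival, solvent and background readings never measure R.

Therefore, rank by M, using reference-normalized RT-qPCR. Use E only where each agent spares both preformed enzyme in extract and activity per transcript in an unregulated fusion.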